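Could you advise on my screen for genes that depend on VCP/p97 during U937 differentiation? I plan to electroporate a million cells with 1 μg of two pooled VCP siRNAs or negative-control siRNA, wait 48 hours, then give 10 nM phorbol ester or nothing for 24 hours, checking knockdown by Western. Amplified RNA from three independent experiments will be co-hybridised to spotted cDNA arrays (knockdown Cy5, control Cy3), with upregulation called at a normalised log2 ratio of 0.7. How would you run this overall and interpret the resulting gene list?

The two siRNAs are pooled, so you can't see whether they agree. Does that matter at this threshold? Yes: 0.7 is only about 1.6-fold, within reach of seed-mediated silencing and its downstream effects. Your control has a different seed, repeats reproduce the same off-targets, and the Western only confirms VCP loss.

I'd run each siRNA separately, with and without phorbol ester, swap dyes so Cy5 bias can't mimic induction, and check viability. Keep genes that change with both siRNAs under false-discovery control, then confirm key ones by qPCR and siRNA-resistant VCP rescue. Test the knockdown-by-phorbol interaction for differentiation-specific effects. The pooled list alone gives candidates, probably including indirect proteotoxic stress responses.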